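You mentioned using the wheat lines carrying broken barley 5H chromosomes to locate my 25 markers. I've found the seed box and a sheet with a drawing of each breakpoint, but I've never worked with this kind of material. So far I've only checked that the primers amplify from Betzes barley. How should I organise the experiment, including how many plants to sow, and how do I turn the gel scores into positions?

Treat it as deletion mapping: score each marker as present or absent in every line, then place it between the breakpoints that separate positives from negatives.

First test all 25 primer pairs on Betzes, the wheat parent (usually Chinese Spring) and the wheat line carrying intact 5H. Usable markers give a band in Betzes and the addition line that wheat lacks. If wheat gives the same band, try annealing a few degrees higher or redesign the primers. The 5HS and 5HL telosomic additions, if you have them, assign markers to arms.

- Sow about five seeds of each line known to be homozygous, and ten to twelve of the others, because the barley chromosome often isn't transmitted. Keep some seed in reserve.
- Extract DNA from individually labelled seedlings at two to three weeks. Identify carriers with a known marker inside the retained segment, or by GISH on root tips, which is also the fallback for tiny segments.
- Keep two carriers per line, one for mapping and one for confirmation, and bag their heads for seed.
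- Start with about 50 ng of DNA and 30 to 35 cycles. Include the three controls and water for each marker, and check every DNA with a wheat marker so that a failed prep doesn't look like a deletion.

Put the lines in a spreadsheet in breakpoint order, one arm at a time, and score 1, 0 or uncertain. For simple terminal deletions, a marker lies beyond the breakpoint of the longest negative arm and within the shortest positive one. For example, absence from a line retaining 40% of the arm and presence in one retaining 60% puts it between fraction lengths 0.40 and 0.60. Check the drawings for translocations retaining the distal piece, where the logic reverses.

Markers with identical patterns share a bin and can't be ordered by this panel. Repeat the calls defining each boundary, and check that the losses are nested: a marker missing from one terminal deletion should be missing from every line retaining less of that arm. The drawings show what was visible under the microscope, whereas PCR would also detect a supposedly lost piece surviving elsewhere in the genome. If one line keeps contradicting the rest for several markers, assign bins from the consistent lines and check it for a further rearrangement.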